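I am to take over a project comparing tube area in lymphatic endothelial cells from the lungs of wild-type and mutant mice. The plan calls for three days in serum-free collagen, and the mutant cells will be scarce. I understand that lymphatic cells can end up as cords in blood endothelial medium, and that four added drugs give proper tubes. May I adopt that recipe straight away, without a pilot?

These cells come from mouse lung, while the recipe is established for human dermal lymphatic cells at passages 3–9. In those human cells, the five blood endothelial factors give mainly cords that seem to come apart, and adding forskolin, IBMX, SB239063 and tubacin from the outset gives branched networks with open lumens in two to three days. That makes it my best starting point, but a different species and tissue call for a check. If neither genotype could form tubes in my medium, I might wrongly conclude that the mutation makes no difference.

I can do the check with wild-type cells.

1. I will make up Medium 199 with insulin-containing Reduced Serum Supplement II, FGF-2 at 50 ng/mL, and IL-3, SCF and SDF-1α at 40 ng/mL each, choosing versions active on mouse cells.
2. I will divide it in two. One half gets 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin, and the other gets matching vehicle. This is the comparison that matters, so I will keep the four drugs together.
3. I will suspend 2 million cells/mL in 2.5 mg/mL collagen I, let replicate gels polymerize for 30 minutes, and immediately feed each with one of the two media.
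4. At 48 hours, each gel will receive a fresh supply of its own complete medium.
5. At 72 hours, I will fix them all. Some will be stained with toluidine blue for tube area at positions chosen beforehand. Others will be stained for CD31, so that confocal cross-sections can show whether the structures are hollow.

Branched networks with open lumens in the drug-treated gels are what I need to see before using this medium for both genotypes. The check takes only three days of culture, so I will run it before committing any mutant cells.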